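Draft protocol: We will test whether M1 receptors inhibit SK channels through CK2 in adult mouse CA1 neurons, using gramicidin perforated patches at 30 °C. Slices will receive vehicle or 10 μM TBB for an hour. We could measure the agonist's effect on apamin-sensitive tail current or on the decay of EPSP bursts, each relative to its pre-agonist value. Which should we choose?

Comments: Washout of intracellular signalling is the usual worry, but perforated patches retain the necessary proteins. What separates the options is how many processes feed each measurement. When a blocker alters two of them, the whole difference tends to be assigned to the one being studied. An inhibitor of amyloid cluster formation on fibrils, for example, can also neutralise clusters made elsewhere, inflating the fibrils' apparent share.

EPSP decay is exposed in this way, since it reflects synaptic conductances as well as SK. In juvenile rat slices, TBB can lengthen it even when SK is blocked. The agonist can then appear ineffective while still suppressing SK current, and relative values hide the stretched baseline. CK2 would be implicated on false grounds. Experience differs among laboratories, so treat this as a possibility to test in your mice.

1. Choose the tail current. In 1 μM TTX and 10 μM XE-991, evoke it with 100 ms steps from −50 to +10 mV.
2. Record at baseline, in agonist and in 100 nM apamin.
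3. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Compared with vehicle, TBB should push F toward 1 if CK2 is needed.
4. Before using decay as support, wash TBB onto apamin-treated cells for 20–30 minutes. If decay slows further, treat any apparent block of the EPSP effect as inconclusive.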